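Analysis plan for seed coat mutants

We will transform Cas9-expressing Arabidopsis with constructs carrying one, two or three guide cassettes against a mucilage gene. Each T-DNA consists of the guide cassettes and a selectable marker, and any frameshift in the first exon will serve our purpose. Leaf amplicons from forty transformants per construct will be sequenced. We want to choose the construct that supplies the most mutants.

We will rank constructs by the fraction of plants carrying frameshifts, compare counts using Fisher's exact test, and confirm inheritance in progeny.

Added cassettes can be costly in an already efficient homology-directed knock-in, where precise alleles may dwindle while junction positives persist. Our constructs contain no donor, so there is no precise insertion to lose, and sequencing measures the desired outcome directly. The highest-yielding construct will therefore go forward, whatever its cassette number.

Findings on guide number are limited and inconsistent across laboratories, so the one-cassette group will check whether extras help here.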